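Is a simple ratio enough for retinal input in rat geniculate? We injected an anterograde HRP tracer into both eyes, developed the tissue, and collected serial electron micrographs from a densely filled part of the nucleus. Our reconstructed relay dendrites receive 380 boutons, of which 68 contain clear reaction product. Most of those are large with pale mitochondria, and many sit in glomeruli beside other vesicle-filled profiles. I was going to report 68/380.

A hurried count of all the large, pale profiles in those glomeruli could wrongly credit the retina with interneuron dendritic terminals, known as F2 boutons. That risk arises in unlabeled material, where appearance is the only clue and candidates must be checked for incoming synapses or an interneuron parent. How closely the two resemble each other is unsettled across labs, so anyone relying on appearance should test it on known interneuron terminals in their own tissue.

You selected your 68 by a tracer transported from the eyes, however. That establishes their origin regardless of what their neighbors look like, so the simple ratio is right and no F2 screen is needed.

Confirm the product in adjacent sections, count each bouton once, and make sure the denominator includes small boutons and those lacking mitochondria. Then report that 68 of 380 boutons, or about 18%, were labeled retinal terminals. Give the counts by branch order and dendrite type too, and add the usual note that incomplete filling would make the estimate low.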